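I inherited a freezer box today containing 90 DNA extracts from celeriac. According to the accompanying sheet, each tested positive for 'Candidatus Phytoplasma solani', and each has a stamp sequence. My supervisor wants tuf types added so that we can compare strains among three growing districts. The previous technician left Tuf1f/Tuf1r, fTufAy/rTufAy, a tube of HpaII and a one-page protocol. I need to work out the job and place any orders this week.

These extracts come from a fleshy storage organ, and I have only one way to amplify tuf. In beet taproots, that primer system can miss getting on for half of known infections. The cause is unknown and celeriac may behave differently, but such a gap would undermine my district comparison. I will order fusAF1, fusAF2 and tufBR1 now. I also need TaiI, or I would record any tuf-d as tuf-b.

I will begin with the inherited primers, using 20 ng DNA and 0.4 µM of each primer in 25 µL. The nested round gets 1 µL of first-round product diluted 1:30. On 1% agarose, I am looking for about 940 bp.

My most important decision concerns the faint and empty lanes. Before any repeating or re-extracting, I will put those original extracts through fusAF1/tufBR1 and then fusAF2/tufBR1, choosing annealing temperatures from a gradient on a known positive. In beet, this brings back nearly all the missing samples. I would want to try it on a subset before using it as my sole assay.

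Each product then gets two separate digests, HpaII at 37°C and TaiI at 65°C, read on 8% polyacrylamide. Since the amplicons differ in length, I need tuf-a, tuf-b and tuf-d references from both systems.

Telling tuf-b1 from tuf-b2 takes sequencing. I will start with tuf-b samples whose stamp falls in the nettle-associated tuf-a cluster, as they are the likeliest tuf-b2. I will also sequence every multilocus genotype and random samples from each locality, trimming long sequences to the fTufAy/rTufAy region before aligning. Any tuf-d without STOL gets a second look.

My report will give the number typed by each system, which will show whether the rescue helps in celeriac. Double failures stay in as partial genotypes, since they may hold stamp variants I would otherwise lose.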